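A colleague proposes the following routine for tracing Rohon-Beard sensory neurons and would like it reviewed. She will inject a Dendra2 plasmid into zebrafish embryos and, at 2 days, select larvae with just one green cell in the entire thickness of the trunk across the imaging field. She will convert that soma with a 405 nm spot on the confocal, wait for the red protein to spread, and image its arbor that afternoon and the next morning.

This plan can go ahead with 405 nm light. That wavelength causes trouble in densely labeled tissue, where the beam can convert expressing cells above and below the focus and their processes get attributed to the target. In such tissue it is worth comparing it with primed conversion, which uses simultaneous blue and red light and can confine the mark to one neuron.

Here, each selected larva has only one expressing cell through the full depth of the field. The beam will still cross other cells, but they contain no Dendra2 and cannot turn red. A thinner conversion zone would mark exactly the same neuron, so a special objective, a second beam and a comparison of methods would add nothing to the tracing.

The routine should run as follows.

1. Screen the larvae in the green channel as proposed, focusing through the trunk to apply the selection rule.
2. Anesthetize and mount each selected larva with its labeled cell toward the coverslip.
3. Record green and red stacks before conversion, to document the cell and the starting background.
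4. Focus on the soma, draw a small region inside it, and apply brief 405 nm exposures. Check the red channel between them and stop when the cell is clearly bright, avoiding needless light.
5. Allow time for converted protein to move into the processes. If distant branches are too faint, give the soma another short exposure.
6. Collect a stack covering the whole arbor, with detector settings that show thin branches, and note the segment so that the cell is easy to find again.
7. Return the larva to its own well, and image the same neuron the next morning.

The red processes arising from this conversion can be assigned to the selected neuron. I recommend approving the plan as written and using the ordinary 405 nm spot.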